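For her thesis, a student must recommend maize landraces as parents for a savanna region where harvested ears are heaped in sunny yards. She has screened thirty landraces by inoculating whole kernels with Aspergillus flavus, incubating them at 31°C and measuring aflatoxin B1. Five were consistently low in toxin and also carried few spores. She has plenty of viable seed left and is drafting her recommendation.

**1. What do her data leave unanswered?**

They do not show whether resistance survives in a hot heap. A temperature that suits toxin production is not necessarily the hardest test, because the living kernel responds to heat too. At 35°C the fungus remains productive, and a landrace that looked resistant may accumulate as much toxin as a susceptible one. This rests on few maize types, so she must check her own.

**2. What should she do before recommending any?**

She should assay all five, plus resistant and susceptible checks, simultaneously at 31°C and about 35°C, letting local grain temperatures guide the upper setting. Moisture, isolate and incubation time must match, with three or more replicates in each of two runs. She needs both toxin and spore measurements, since sparse sporulation can accompany heavy contamination.

**3. How should she choose among them?**

She should analyse log toxin for landrace, temperature and their interaction, then prefer those whose worst mean is lowest. Checks that separate at 31°C but converge at 35°C may reflect real resistance failure, so that run stays in.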